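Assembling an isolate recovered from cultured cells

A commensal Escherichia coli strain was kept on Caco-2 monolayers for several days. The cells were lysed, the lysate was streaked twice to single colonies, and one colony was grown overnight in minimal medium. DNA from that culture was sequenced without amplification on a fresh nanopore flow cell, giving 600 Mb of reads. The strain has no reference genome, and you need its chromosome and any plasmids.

Most people would first filter the reads for quality and give them to a long-read assembler. That is the right course here.

It goes wrong when DNA is extracted directly from a sample dominated by mammalian cells. Host repeats can then escape removal by alignment, inflate the apparent bacterial depth and assemble into false plasmids. With native DNA from a Dam-positive bacterium, the remedy is also to require Dam 6-methyladenine on each read, since mammals lack that mark.

Your DNA, however, came from a purified colony grown in minimal medium. Streaking left the human material behind, so a methylation filter would only cost you good reads, particularly those from small plasmids. Proceed as for any isolate.

1. Basecall with a high-accuracy model suited to the flow cell, and trim the adapters.
2. Remove low-quality reads. Keep a copy of any reads excluded for length, because small plasmids may be among them.
3. Divide the retained bases by the expected genome size. Before filtering, 600 Mb over about 5 Mb gives roughly 120-fold depth, which is ample.
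4. Assemble with a long-read assembler such as Flye, and polish the consensus.
5. Inspect the graph, looking for one circular chromosome and separate circles for any plasmids.
6. Map all the reads back. Check for even coverage along each contig and for reads spanning each circular junction.
7. Annotate the contigs, and look for replication genes on the putative plasmids.

If the chromosome stays in pieces, check whether the reads are long enough to span its own repeats, such as the ribosomal RNA operons. If an expected plasmid is missing, search the short reads and test the culture by PCR.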